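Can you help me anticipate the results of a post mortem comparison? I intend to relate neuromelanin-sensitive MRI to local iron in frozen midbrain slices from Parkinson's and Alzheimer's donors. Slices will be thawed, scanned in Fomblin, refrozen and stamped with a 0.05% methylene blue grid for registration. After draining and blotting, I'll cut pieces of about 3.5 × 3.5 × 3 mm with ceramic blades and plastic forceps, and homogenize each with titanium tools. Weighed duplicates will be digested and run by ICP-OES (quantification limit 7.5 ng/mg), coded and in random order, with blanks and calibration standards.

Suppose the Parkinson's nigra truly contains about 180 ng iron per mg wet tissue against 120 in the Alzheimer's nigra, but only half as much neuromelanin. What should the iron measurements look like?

Let's start with how much iron we have in a piece. At 3.5 × 3.5 × 3 mm, it weighs roughly 38 mg, so we expect about 6.8 µg in Parkinson's nigra and 4.6 µg in Alzheimer's nigra. An artefact would need to shift one group by about 2 µg per piece to erase the difference.

Could we add or lose that much? Ceramic, plastic and titanium contribute very little iron, and a few microlitres of 0.05% methylene blue contain only a microgram or two of dye, with iron merely a trace impurity. Fomblin is inert and doesn't extract iron, and after blotting it should add little weight. Thawing can release some fluid and soluble iron, but most iron is held in ferritin, haemosiderin and neuromelanin, and we have no aqueous bath to wash it away. Drip or drying might move wet-weight concentrations by roughly several percent, similarly in both groups, against a 50% difference.

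Next we ask whether having half the neuromelanin could change the signal. It matters for MRI, where the chemical environment of iron affects relaxation. But digestion and the plasma destroy that environment, so an iron atom emits the same way whether it came from pigment or ferritin. Neuromelanin is also a tiny fraction of tissue mass, so both groups give much the same acid and salt matrix, with no reason for appreciably different suppression.

We should therefore measure about 180 ng/mg in Parkinson's nigra and 120 ng/mg in Alzheimer's nigra, a ratio near 1.5, with anatomical scatter between pieces. Those values are 24 and 16 times the quantification limit, and the lower neuromelanin won't hide the higher total iron.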